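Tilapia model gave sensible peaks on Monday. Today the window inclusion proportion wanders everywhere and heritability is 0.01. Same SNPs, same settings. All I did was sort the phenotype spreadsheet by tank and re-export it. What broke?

Almost certainly your phenotypes no longer line up with your genotypes. Many programs match by row order, so sorting gives each fish someone else's record, which erases heritability and the peaks. Join the files by fish ID, put them in genotype order and rerun.

If your software already matches by ID, you may have sorted only some columns, separating IDs from values. Compare a few fish against Monday's file. If their values differ, restore the original, because rejoining won't repair that.

If both check out, inspect the export for altered IDs, shifted columns, or changed decimal marks and missing value codes.

Failing that, rerun Monday's exact file, which should bring the peaks back if the export is responsible. Add an ID match check to your script so this can't recur silently.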